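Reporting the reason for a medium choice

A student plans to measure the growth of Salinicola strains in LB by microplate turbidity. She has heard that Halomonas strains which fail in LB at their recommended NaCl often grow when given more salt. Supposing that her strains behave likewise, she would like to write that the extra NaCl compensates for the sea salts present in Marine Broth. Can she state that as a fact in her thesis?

She cannot, because the reason is unknown even in Halomonas. At equal NaCl, LB and Marine Broth can still differ in total salinity, other sea salts, organic nutrients and pH. Compensation for sea salts is one possibility, and rescue by NaCl does not single it out.

The effect itself can be stated plainly. About a fifth of culture-collection Halomonas fail in LB at their recommended NaCl, most of them listed at 5% or less. Increasing only NaCl to 8% rescues around three quarters of those low-salt failures, so LB lacks nothing indispensable to the rescued strains. Testing just the recommended level would conceal this. For Salinicola, the pattern is a reason to check, as follows.

First, she should make LB with 10 g tryptone, 5 g yeast extract and 80 g total NaCl per litre, counting premixed salt, and a comparison batch at the recommended NaCl. She should preculture in each test medium, with the original medium as a viability control, at 28 °C or 37 °C according to which is nearer the recommended temperature.

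Next, she should allow 14 days from frozen stock and retry poor growers at 20 g total NaCl per litre. Growth is confirmed by subculturing in the same medium from OD600 0.05 against a matching blank, and recorded with both base medium and NaCl concentration.

Finally, strains that fail at both 8% and 2% should be retested using washed cells from one growing Marine Broth culture. These go into Marine Broth and LB at recommended, 2% and 8% NaCl for up to 14 days. She can adopt any successful LB, or else keep Marine Broth and examine sea salts, magnesium and pH individually. A component counts as required only if adding it restores growth.

For each strain that the higher salt rescues, she should write that it needed more NaCl in LB than its listing recommends, and that the cause was not determined.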